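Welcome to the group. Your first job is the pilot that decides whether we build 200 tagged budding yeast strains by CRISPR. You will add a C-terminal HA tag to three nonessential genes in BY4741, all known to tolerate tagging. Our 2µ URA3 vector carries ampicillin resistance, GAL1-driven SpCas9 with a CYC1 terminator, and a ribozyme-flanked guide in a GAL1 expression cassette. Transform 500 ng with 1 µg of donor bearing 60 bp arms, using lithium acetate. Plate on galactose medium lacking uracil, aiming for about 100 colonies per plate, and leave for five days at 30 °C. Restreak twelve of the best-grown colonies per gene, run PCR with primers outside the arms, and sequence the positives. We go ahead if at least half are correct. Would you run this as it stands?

Let's start with whether we will get edits at all. Arms of 60 bp are ample in yeast, and 1 µg of donor is a reasonable amount. The genes tolerate tagging, so correct cells should be healthy. Plating straight onto galactose delays growth, but it induces cutting while the donor is still around, and five days allows for the lag.

How much Cas9 do we want, though? With too little, uncut cells survive and swamp the edits. With a lot, unedited cells die efficiently, but the edited ones carry the burden of making it. GAL1 on a multicopy plasmid, induced for five days, puts us at the high end. A cell that has lost Cas9 expression avoids both the cut and the burden while remaining Ura+. Our vector offers a plausible route, because it carries GAL1 sequence twice, and recombination between the copies could remove a cassette while sparing URA3, depending on the layout.

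That matters when we pick. The tiniest colonies may be petite or still struggling with repeated cutting, but the largest could be those that escaped editing. At about 100 colonies per plate, taking the best twelve means sampling roughly the top eighth, so even a modest minority of escapers could fill our sample. Restreaking would not undo that bias. PCR from outside the arms would correctly report untagged loci, and we could abandon a method that was working in the smaller colonies.

I am confident that the picking rule is unsafe, although escape is only a risk until we genotype. We should keep the transformation and plating, but pick twelve large and twelve smaller colonies per gene, recording their sizes and scoring the groups separately. We go ahead if a recognisable size class is at least half correct across the three genes, and that class becomes our picking rule for the 200 strains.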